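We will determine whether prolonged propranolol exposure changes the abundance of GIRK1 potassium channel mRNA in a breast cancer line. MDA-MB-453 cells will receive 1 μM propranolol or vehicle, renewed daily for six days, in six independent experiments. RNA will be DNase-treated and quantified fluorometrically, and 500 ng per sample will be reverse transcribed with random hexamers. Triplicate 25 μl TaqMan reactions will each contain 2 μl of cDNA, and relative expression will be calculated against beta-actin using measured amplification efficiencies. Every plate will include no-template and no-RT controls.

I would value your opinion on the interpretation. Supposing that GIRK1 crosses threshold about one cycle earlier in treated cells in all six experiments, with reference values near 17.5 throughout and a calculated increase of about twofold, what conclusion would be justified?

You would be justified in concluding that six days of 1 μM propranolol raises steady-state GIRK1 mRNA about twofold in MDA-MB-453 cells, relative to vehicle.

With amplification efficiency near 100%, a threshold crossing one cycle earlier corresponds to about twice the starting template, and your calculation uses the measured efficiencies. A single one-cycle difference would be modest evidence, but the same shift in six independent experiments is convincing. Even a two-sided sign test, which ignores the size of the shifts, gives a p value of about 0.03.

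The natural question with a long drug exposure is whether the reference has moved, because a halving of beta-actin mRNA or poorer template recovery could distort the ratio. Either would appear as a later beta-actin threshold crossing in treated samples, by about one cycle for a twofold effect. Instead, beta-actin stays near 17.5 from a fixed, fluorometrically measured 500 ng of RNA, and the shift is in GIRK1 itself. For this to be an artefact, treated samples would have to yield twice as much cDNA while their beta-actin expression happened to halve, in every experiment. That is implausible, so the normalisation is sound. DNase treatment and the no-RT and no-template controls, provided they are clean, also take care of contaminating DNA.

For the report, average the technical triplicates and treat each experiment as one paired observation. Analyse the efficiency-corrected log expression ratios, then give the geometric mean fold change with its 95% confidence interval. Including the raw threshold cycles for both genes will let readers see that the reference was stable.

Word the conclusion in terms of mRNA abundance, which is what you set out to measure. Whether the increase comes from faster transcription or slower decay, and whether channel protein follows, are separate questions.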